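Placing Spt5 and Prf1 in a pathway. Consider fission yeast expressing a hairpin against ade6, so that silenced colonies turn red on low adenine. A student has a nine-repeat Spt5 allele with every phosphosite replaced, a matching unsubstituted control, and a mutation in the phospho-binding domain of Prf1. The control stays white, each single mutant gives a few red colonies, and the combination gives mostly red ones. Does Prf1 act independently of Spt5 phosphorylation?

Plates like these arise from three genetic changes. Repetitive alleles are often built short for convenience, and this one has lost half of the native eighteen repeats along with its phosphosites. A full array can buffer the combined loss of sites and binding, so shortening can make members of one pathway synergize. Neither a white control nor similar phosphosite mutants at both lengths would exclude this.

The student should therefore synthesize eighteen substituted repeats, integrate them at the spt5 locus, and remake the double mutant before answering. She should score all eight combinations of length, site and partner in biological replicates, reporting uncertainty. With negligible background and single-mutant frequencies a and b, independence predicts a + b − ab and epistasis about max(a, b), calculated separately at each length.

The eighteen-repeat result governs. Epistasis there supports a shared pathway, especially with binding evidence. Persistent synergy makes separate contributions more plausible, although partial-function alleles can also produce it. Evidence for the reversal is limited to this protein pair, and its mechanism is unresolved.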